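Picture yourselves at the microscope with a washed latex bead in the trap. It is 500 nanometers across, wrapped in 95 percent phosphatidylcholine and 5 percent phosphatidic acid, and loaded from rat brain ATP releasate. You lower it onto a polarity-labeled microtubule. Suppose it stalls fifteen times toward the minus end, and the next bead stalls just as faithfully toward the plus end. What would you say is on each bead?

The quick answer, dynein alone on one and kinesin alone on the other, would give a single-motor label to many beads that carry both. These beads usually pull one way for a whole placement. Let them go and put them back, and about half pull the opposite way. That happens even though the coat is fluid. Your fifteen stalls amount to one trial.

So here is what you do. Note the direction, and raise the bead away from both the microtubule and the glass. Turn off the trap for a moment. Catch that same bead, and after a few seconds set it on the same microtubule and record again.

Why does this work? Perhaps the bead turns and presents different motors, or perhaps lifting ends one team's exclusion of the other. You use the same procedure either way.

Now retest both of our beads. Write down kinesin and dynein for one that reverses. One that doesn't could still have both, so leave its label open and give it more placements.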